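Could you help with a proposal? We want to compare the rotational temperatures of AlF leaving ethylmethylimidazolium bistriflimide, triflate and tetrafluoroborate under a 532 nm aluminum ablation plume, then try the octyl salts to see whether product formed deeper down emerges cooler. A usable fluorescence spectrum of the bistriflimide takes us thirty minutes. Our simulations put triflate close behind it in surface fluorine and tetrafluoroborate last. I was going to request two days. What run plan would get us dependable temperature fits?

First, replace the simulated ranking with a measured response for each anion, because that decides which spectra you can afford to fit. Against bistriflimide with a matching cation, assume a signal ratio r of 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. Similarly exposed CF₃ groups can give yields more than tenfold apart, so the liquid you ranked second will probably consume most of your allocation. If you add an anion, pilot it and leave room for a signal over ten times weaker than exposure implies.

Next, calculate the time per spectrum as 30 minutes/r if signal shot noise dominates, or 30 minutes/r² if background dominates. At 0.07, that is roughly seven hours or a hundred hours. The weak lines that constrain your temperatures are the likeliest to be background limited, so two days may fall well short. Tetrafluoroborate should take about half an hour.

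Open the triflate work at high fluence, around 42 J/cm², and interleave bistriflimide under identical conditions, updating your thirty-minute baseline for that setting. Obtain yields by integrating over ablation–probe delay. Keep both integrals and spectra ahead of wall-scattered AlF. Before spending days on an unexpectedly feeble sample, try a separately sourced one authenticated by proton and fluorine NMR.

Your depth question needs its own check, since projectiles probably penetrate the octyl layer. Collect octyl-to-ethyl yield ratios at two fluences. Compare them with predictions from bulk fluorine number density and from fluorine's solvent-accessible area fraction, restricted to atoms that a 0.18 nm radius probe meets first along the beam direction. Expect the two strong producers to sit closer to bulk. A move toward the surface prediction at reduced fluence suggests shallower sampling. If a yield relative to bistriflimide lies far below both predictions, read it as chemistry rather than depth.

State in the proposal that these ratios come from few salts on one apparatus, that the reacting plume species is unknown, and that you will confirm them first. They do not cover other projectiles or cations containing fluorine.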